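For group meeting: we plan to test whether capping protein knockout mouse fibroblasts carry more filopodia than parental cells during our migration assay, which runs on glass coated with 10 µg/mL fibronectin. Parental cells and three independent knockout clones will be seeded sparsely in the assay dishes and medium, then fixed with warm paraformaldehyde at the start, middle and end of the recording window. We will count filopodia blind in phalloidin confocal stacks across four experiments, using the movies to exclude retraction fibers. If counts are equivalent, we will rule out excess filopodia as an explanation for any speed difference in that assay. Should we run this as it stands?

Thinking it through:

Losing capping protein lets barbed ends keep growing, so more filopodia is a sensible expectation. Whether they appear could depend on the coating, cell density and time since plating, which would worry me if the counts came from a separate preparation. Here they come from the assay's own dishes and medium, across its recording window. Even if fibronectin suppressed a phenotype visible on another surface, the conclusion would hold, because it concerns only this assay.

Could fixation erase a difference? Filopodia are fragile, and paraformaldehyde can lose some, but warm fixation followed by phalloidin generally preserves them well enough for counting. I doubt it would selectively remove an excess large enough to alter migration. Confocal stacks should capture protrusions lifted off the glass, and although knockouts may stain more brightly for actin, filopodia extending beyond the edge should remain distinguishable.

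Retraction fibers are the likeliest source of miscounting, especially if the lines move at different speeds, and the movies address that directly. Blind scoring limits observer bias, while three independent clones protect against a clonal oddity. Four experiments give a reasonable estimate of day-to-day variation, so equivalence can be judged from whether the interval around the difference excludes a meaningful excess.

Finally I check the reach of the inference. Equal counts would leave open changes in filopodial lifetime, lamellipodial protrusion or adhesion, but the proposed claim is only that extra filopodia do not explain a speed difference. If there is no excess in the cells as they migrate, that follows.

Yes, I would run this as designed, with good confidence that equivalent counts would support that limited conclusion.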